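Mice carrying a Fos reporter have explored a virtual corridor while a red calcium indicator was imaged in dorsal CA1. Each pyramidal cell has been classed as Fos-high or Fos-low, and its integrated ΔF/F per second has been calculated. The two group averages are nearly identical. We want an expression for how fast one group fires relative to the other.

First measure q, the integrated ΔF/F per spike, in each group by imaging while triggering known spikes in current clamp. If transients sum roughly linearly, firing at rate r produces a signal per second of S = qr. Defining g = q_high/q_low gives:

r_high/r_low = (S_high/S_low)/g.

Shared inference settings assume g = 1. Yet in slices, Fos-induced CA1 cells yield less signal per spike, despite similar kinetics and intrinsic electrophysiology. With g below one, equal signals imply faster Fos-high firing, unless spike patterns differ. In behaving mice, this direction remains an expectation that needs electrical confirmation.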